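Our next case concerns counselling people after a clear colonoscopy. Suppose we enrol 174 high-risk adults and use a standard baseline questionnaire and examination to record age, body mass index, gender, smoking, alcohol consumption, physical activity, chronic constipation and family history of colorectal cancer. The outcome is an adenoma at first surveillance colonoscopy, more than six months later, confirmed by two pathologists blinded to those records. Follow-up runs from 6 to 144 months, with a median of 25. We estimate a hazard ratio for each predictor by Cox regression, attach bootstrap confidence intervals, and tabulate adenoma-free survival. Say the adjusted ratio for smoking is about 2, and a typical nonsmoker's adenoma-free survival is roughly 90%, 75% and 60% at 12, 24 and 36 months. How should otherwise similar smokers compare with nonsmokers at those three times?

A crypt cell in a smoker's colon is repeatedly exposed to tobacco-derived compounds. It repairs most damage, and its descendants are mostly shed within days, but occasionally a stem cell acquires a lasting growth advantage. That clone expands over months to years, and some clones are already present, unseen, at the clear colonoscopy. An established adenoma generally persists through the wait and bowel preparation, and fixation preserves its architecture, so the pathologists see the state of interest.

One concern is that smoking's effect might change over follow-up, making a single hazard ratio misleading. From the clone's perspective, however, little changes abruptly: colonoscopy removes neither the exposure nor the accumulated mutations. Quitting or depletion of susceptible people could weaken the ratio over twelve years, but the times requested lie around the median follow-up, where the estimate is best supported. Even a cumulative hazard ratio of 1.5 or 2.5 at 24 months would give about 65% or 49% adenoma-free survival, still well below 75%. Nothing given suggests the much larger change needed to erase the gap.

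The adenoma also sits silently until someone looks, so its recorded time is the date of detection. Earlier examinations in smokers could inflate the ratio, but explaining a doubling would require substantially different scheduling. All participants are high-risk with a clear baseline examination, and no such difference is indicated. The curves should simply be read as describing detection under this surveillance pattern.

The usual calculation therefore applies: doubling the hazard squares the survival probability. Otherwise similar smokers should have adenoma-free survival of roughly 81%, 56% and 36% at 12, 24 and 36 months, against 90%, 75% and 60% in nonsmokers. Their corresponding risks are about 19%, 44% and 64%, against 10%, 25% and 40%, so cumulative risk is consistently higher but less than doubled.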